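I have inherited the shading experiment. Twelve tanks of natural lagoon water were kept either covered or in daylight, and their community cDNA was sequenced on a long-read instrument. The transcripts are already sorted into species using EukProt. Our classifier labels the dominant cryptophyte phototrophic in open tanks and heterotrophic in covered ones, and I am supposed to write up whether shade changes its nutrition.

I should redo the species assignment with PhyloDB, holding everything else fixed, before writing anything. Genes absent from a reference look unexpressed, so the database alone could create or erase this treatment effect. Replicate tanks cannot reassure me, because they all passed through the same reference.

I will plot both sets of labels together, then total each bin's transcripts per million for photosynthesis, carbon fixation and digestion. If the contrast appears with only one database, it is unresolved. If it appears with both and the pathways fit, I can report a prediction, pending ingestion measurements.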